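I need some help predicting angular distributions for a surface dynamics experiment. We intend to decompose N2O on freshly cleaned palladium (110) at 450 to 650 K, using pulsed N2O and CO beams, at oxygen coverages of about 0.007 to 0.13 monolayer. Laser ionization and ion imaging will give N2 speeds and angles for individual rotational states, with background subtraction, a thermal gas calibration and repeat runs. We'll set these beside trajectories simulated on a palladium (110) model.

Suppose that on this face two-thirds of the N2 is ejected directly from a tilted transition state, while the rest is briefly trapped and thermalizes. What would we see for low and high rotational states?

Directly ejected N2 retains the direction and torque it receives as the N–O bond breaks, so it leaves fast, tilted and rotationally excited. Trapped N2 loses that memory and leaves with a roughly cosine distribution at the surface temperature.

The ejection angle depends on surface structure, so could oxygen produce a missing-row reconstruction? Extended reconstructed phases need roughly a quarter to half a monolayer. Your maximum is about half the lower figure and your minimum is far below it, so the unreconstructed model is appropriate.

Low rotational states, around the thermal maximum near J = 10, should show a broad, slow component centred on the normal, at roughly 600–800 m/s, with fast off-normal lobes wherever the direct channel also populates them. Above about J = 30–35, the thermal population is tiny, leaving almost entirely fast, narrow lobes. Expect these on either side of the normal, at very roughly 45° towards [001], depending on the transition-state geometry. The two-to-one ratio applies to flux summed over all states and angles, with the direct share increasing at high J.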